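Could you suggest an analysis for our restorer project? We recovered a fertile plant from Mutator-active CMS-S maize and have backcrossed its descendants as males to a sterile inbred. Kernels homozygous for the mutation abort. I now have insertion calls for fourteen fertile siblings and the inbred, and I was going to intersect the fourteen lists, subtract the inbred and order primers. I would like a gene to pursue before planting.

Replace the intersection with a count, and order primers for insertions found in at least twelve siblings and absent from the inbred.

Every backcross selects for any pollen grain that works. Because knockouts at many loci restore function, a sibling can owe its fertility to a fresh mutation and truly lack yours. Extra reads would not change that.

If such exceptions occur independently at rate e, your intersection loses the gene with probability 1 − (1 − e)^14, which exceeds 40% at e = 0.04. Allowing two absences retains it about 98% of the time and admits under 1% of unlinked insertions heterozygous only in the father. That value of e is a working guess, so revise it as you genotype larger families.

Rank by agreement, but keep near misses even if something scores fourteen, since it could be a linked bystander.

At planting, include the lines of PCR-confirmed noncarriers and cross them with heterozygous CMS-S carriers. Normal kernels indicate a different restorer and leave the candidate standing. About half defective kernels indicate allelism, which counts against it.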